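A ligand can stimulate an acid phosphatase at pH 5.6 yet inhibit it at pH 8. Cyclic AMP (cAMP) does this to the bacterial enzyme Hel, with or without a purification tag. Screening only in acid, the natural choice for these enzymes, can therefore discard a real inhibitor.

The cause is unknown. A change in protonation is an untested explanation, and the buffer, which usually changes along with pH, could be responsible instead.

Assay each candidate at both pH 5.6 and pH 8, using 15 nM enzyme, 1 mM p-nitrophenyl phosphate (pNPP) and 100 µM ligand, with a ligand-free control in each condition. For the acidic assay, use 50 mM sodium acetate, 0.1 M NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. At pH 8, try Tris in place of acetate. The product's colour depends on pH, so stop timed 60 µL samples in 100 µL of 3 M NaOH before reading at 405 nm. Subtract enzyme-free blanks and divide each linear rate by its own control rate.

This doubles the assays, and the enzyme may be slower at pH 8. Incubate longer if needed, because inhibition can be stronger where the enzyme is less active. Keep compounds that reproducibly inhibit in either condition, and confirm them at the pH and in the buffer you will use.

If you have already screened only in acid, retest rejects in triplicate in both conditions, starting with any that stimulated. Control rates must be clearly above the blanks. If a compound inhibits only at pH 8, keep it and rescreen the remaining rejects there. This detects missed inhibitors without separating pH from buffer effects. If none inhibits, set aside only those you retested, because a few negatives say little about other compounds or conditions.

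The reversal is established for purified Hel with 100 µM cAMP and pNPP at these two pH values. That does not locate the crossover, and other enzymes, ligands and substrates cannot be assumed safe. Reversal is not universal, since cAMP inhibits N-terminally tagged forms of the related phosphatase AphA in both conditions.

An acidic screen is enough if you will use the inhibitor only at that pH and in that buffer, if a compound already inhibits clearly and you need only decide whether to keep it, or if the enzyme stays inactive at pH 8 despite more time or enzyme. Otherwise, test in both conditions before rejecting a candidate.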